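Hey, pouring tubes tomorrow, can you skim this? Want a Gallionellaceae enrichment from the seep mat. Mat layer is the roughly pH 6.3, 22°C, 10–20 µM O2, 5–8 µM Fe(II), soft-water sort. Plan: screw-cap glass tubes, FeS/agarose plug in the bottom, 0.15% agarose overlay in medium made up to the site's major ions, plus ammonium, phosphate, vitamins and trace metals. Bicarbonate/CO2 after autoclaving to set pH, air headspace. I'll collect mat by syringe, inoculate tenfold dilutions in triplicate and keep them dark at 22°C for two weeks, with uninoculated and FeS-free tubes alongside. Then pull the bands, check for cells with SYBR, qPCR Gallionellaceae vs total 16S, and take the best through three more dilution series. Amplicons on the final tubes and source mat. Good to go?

If I follow a cell out of that mat, its first challenge is the syringe, where oxygen and dissolved iron may drift, followed by a brief encounter with air during dilution. At pH 6.3, chemical iron oxidation is fairly slow, and ordinary handling is more likely to pause growth than kill the population. Clumped stalks may make the dilutions uneven, but you aren't using them to count cells.

Once in the tube, the cell receives Fe(II) from below and oxygen from above. The air headspace initially gives me pause, since saturated water holds roughly 270 µM oxygen, far above the seep's level. However, iron oxidation and respiration draw that down with depth, so cells can grow where the opposing supplies suit them. Soft water shouldn't undermine the overlay, because agarose doesn't need divalent cations to set.

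Would the pH stay tolerable? Some CO2 will enter the headspace, while iron oxidation releases acid. Still, you add the buffer after autoclaving, the screw caps limit gas loss, and FeS releases iron gradually. I see no particular reason to expect a damaging shift. By two weeks growth may have slowed, but the plug is a substantial reservoir, so I would expect viable cells at transfer.

Then I consider the neighbours. Darkness excludes phototrophic growth, although nitrifiers could use the ammonium, sulfur oxidisers the sulfide, and heterotrophs any organic traces. Your qPCR ratio and final amplicons should show whether they take over. A rusty band can also form without life, but uninoculated tubes and SYBR address that, while FeS-free tubes reveal growth independent of the plug. Three further dilution series should remove mat DNA that was merely carried along.

I'm fairly confident that none of these risks warrants a change. The conditions suit the source community, and your measurements can establish enrichment without having to prove purity or the metabolism of every member. Go ahead and pour tomorrow as planned.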